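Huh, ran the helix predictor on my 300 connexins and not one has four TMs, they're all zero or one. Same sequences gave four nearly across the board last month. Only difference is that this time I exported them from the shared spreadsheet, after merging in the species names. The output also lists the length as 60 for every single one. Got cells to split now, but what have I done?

You've almost certainly cut every sequence down to its first line. FASTA files are commonly wrapped at 60 characters, and somewhere in the import, merge or export only the first line of each record survived. That fits the predictions too, since a connexin's first helix lies at roughly residues 20 to 45 and the second doesn't start until about 75. Your proteins are fine, and last month's results should stand.

Go and split your cells. When you're back, open the exported file in a text editor and run LEN() on a sequence cell in the spreadsheet. What you see will tell you which of these happened:

1. If the cell holds only 60 characters, the rest was lost on import or during the merge. Most likely each wrapped line became its own row, and the merge kept only the rows with an ID. Rebuild from last month's FASTA.
2. If the cell is full length but the export is short, line breaks inside the cell probably tripped up the export. Remove them with CLEAN(), paste the results as values and export again.
3. If the export is also full length, the predictor is reading only the first line of each record, probably because of stray quotation marks or odd line endings. Save it as plain FASTA with each sequence on one line.

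The safest fix in all three cases is to keep the sequences out of the spreadsheet. Export just the accessions and species names, then add the names to the original FASTA headers with seqkit replace or a few lines of Biopython, matching on accession rather than row order. Use underscores in the names, as many tools cut headers at the first space. If the original file is gone, try the sheet's version history or download the sequences again by accession.

Before rerunning, check that you have 300 records, mostly about 220 to 550 residues long. If the shared sheet itself is truncated, warn whoever else uses it.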